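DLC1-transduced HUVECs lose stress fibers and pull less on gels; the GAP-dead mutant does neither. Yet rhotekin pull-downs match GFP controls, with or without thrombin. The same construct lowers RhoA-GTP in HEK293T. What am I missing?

Most likely, DLC1 is suppressing a local pool of Rho that your pull-down can't resolve. In endothelial cells, it can block thrombin-induced activation at the basal membrane without lowering total RhoA-GTP, so success in HEK293T doesn't validate the assay for HUVECs. Your GAP-dead control argues that the phenotype is catalytic, provided it expresses and localizes like the wild type.

The most direct test is TIRF imaging of dT-2xrGBD, a relocation sensor for endogenous active Rho. G-LISA and whole-cell FRET probably dilute the effect too.

1. Express the sensor at low levels with GFP, wild type or GAP-dead DLC1, in cells on fibronectin-coated glass. Keep both controls, since the mutant can be dominant negative.
2. Image every 10 seconds, for 3 minutes before thrombin and 12 afterward. Track the footprint and check vehicle and a membrane marker, because contraction also changes intensity.
3. Divide each cell's background-subtracted intensity by its prestimulus mean, and compare at about 2 minutes across at least three experiments. The effect size is uncertain, so pilot it first.

A flat wild-type trace while both controls rise supports local inhibition. It doesn't prove action at adhesions, since the GAP domain alone can do this too. Normalizing erases resting differences, so use your stress fiber and traction data for those.

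Alongside, check what fraction of the HUVECs express DLC1 at lysis, since strong expressers tend to round up and wash away. If fewer than about 70 to 80% are positive, sort them, harvest earlier or use an inducible construct. Match the culture conditions too, since sparse cells on gels and monolayers on plastic regulate Rho differently.

Thrombin should clearly raise RhoA-GTP in your GFP pull-downs. If it doesn't, use more lysate and work faster and colder. Blot total RhoA, which can shift between constructs, and reprobe for RhoB and RhoC, both DLC1 substrates that bind rhotekin. To catch a weaker response or faster recovery, try around 0.1 U/mL thrombin, sampling at 1, 5, 15 and 30 minutes.

If live imaging isn't practical, phospho-cofilin staining in expressing cells and their untransduced neighbors is a useful, though indirect, fallback. Phospho-myosin light chain may not fall even when DLC1 is working.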